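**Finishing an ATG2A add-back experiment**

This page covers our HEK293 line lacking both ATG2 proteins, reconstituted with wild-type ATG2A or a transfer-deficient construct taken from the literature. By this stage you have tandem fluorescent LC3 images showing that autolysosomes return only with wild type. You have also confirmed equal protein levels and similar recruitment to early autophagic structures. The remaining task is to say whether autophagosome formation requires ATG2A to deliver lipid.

1. Establish whether this construct still tethers membranes, because correct recruitment can coexist with failure to bind a second membrane. Reports of such defects are preliminary, so assume neither outcome.
2. If suitable data are missing, compare liposome capture on membrane-coated beads using purified mutant, wild type and no protein. Vary the concentration, because saturation hides weak tethering.
3. Test transfer in equivalent mixtures, since binding partners affect both activities.
4. Claim a transfer requirement only when tethering is intact and transfer is lost. Otherwise, name both explanations, because either could prevent rescue.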